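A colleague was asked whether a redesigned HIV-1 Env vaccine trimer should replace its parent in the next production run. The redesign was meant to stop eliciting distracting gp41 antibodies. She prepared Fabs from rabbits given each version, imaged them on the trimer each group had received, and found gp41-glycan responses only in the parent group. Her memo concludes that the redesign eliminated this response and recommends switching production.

Each group was examined solely on its own immunogen, so the recommendation rests on an unsafe negative. Conserved gp41 responses can go unseen on a matched trimer yet appear on another strain's. She should complex every rabbit's Fabs separately with both vaccine versions and a related, stable, serum-reactive trimer from another strain that retains the site. She should then compare groups per probe and on each animal's combined epitopes. Detection on any probe in the redesign group overturns "eliminated." Remaining negatives need a competition assay before production changes.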